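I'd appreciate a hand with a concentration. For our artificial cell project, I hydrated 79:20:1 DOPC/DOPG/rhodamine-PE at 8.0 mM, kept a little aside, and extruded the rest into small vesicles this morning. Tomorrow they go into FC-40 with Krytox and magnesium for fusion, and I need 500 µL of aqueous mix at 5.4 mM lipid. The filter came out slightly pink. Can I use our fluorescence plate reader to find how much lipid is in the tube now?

Yes, an ordinary rhodamine standard curve will do. The dye becomes misleading after droplet fusion and release, when it and DOPC have been retained much less well than DOPG. Your tube has not yet touched the oil. Extrusion can leave some material on the filter, but it does not detectably alter this lipid ratio.

Dilute the reserved 8.0 mM suspension to 0, 5, 10, 20 and 40 µM total lipid in buffer containing 1% Triton X-100. The detergent dissolves the membranes and removes differences in scattering and self-quenching. Make three separate 400-fold dilutions of your extruded sample in the same solution.

Read everything at about 560 nm excitation and 590 nm emission. Subtract the blank, confirm that the standards are linear, interpolate your sample, and multiply by 400 to get its concentration C.

With C in mM, take 500 × 5.4/C microliters of vesicles, add your magnesium, and make up to 500 µL with buffer. Use this curve only for today's material, since tomorrow's released product will need its own lipid analysis.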